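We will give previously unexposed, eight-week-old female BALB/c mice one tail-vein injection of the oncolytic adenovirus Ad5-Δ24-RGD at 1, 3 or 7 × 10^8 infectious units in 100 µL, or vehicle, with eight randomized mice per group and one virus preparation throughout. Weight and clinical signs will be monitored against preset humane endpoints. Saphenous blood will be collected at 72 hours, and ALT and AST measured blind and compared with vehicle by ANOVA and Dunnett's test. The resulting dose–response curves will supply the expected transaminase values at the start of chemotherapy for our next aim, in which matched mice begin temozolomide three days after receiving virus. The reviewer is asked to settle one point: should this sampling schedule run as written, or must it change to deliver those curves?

Our first worry might be that a single bleed misses the peak. Intravenous Ad5 reaches the liver quickly, and transaminases in blood reflect both recent leakage and clearance, so an early spike could have faded by 72 hours, or injury could still be building. That would matter if we wanted maximum toxicity or its duration. But we want the values when temozolomide starts, three days after virus, and that is exactly when we are sampling. Extra time points would not improve that estimate.

Could something other than liver injury raise the numbers? AST also comes from red cells and muscle, so hemolysis or restraint during a saphenous bleed can add to it. However, our vehicle mice undergo the same procedure, the groups are randomized, and we have the more liver-selective ALT alongside. We would expect some scatter from this, with little reason for a false dose trend, and changing the day would not remove it. Earlier bleeds would actually add handling that the next cohort may not receive.

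Could something hide a response? Neutralizing antibodies could, but these mice are previously unexposed. Human adenovirus replicates poorly in mice, and the lower doses may leave enzymes near baseline, but the same will apply to the matched mice, so a flat curve would still be the answer we need. Losing the sickest animals before the bleed would bias the means downward, yet these doses are generally tolerated, and nothing stated points to early losses. Using one preparation also keeps the ratio of particles to infectious units constant across doses.

Finally, we might ask whether we need a baseline bleed. Randomized, concurrent vehicle controls already give us the reference for Dunnett's test, and eight mice per group give us a mean and spread at each dose.

We can be confident that the schedule measures what the next aim needs. It should run as written, with the single bleed at 72 hours.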